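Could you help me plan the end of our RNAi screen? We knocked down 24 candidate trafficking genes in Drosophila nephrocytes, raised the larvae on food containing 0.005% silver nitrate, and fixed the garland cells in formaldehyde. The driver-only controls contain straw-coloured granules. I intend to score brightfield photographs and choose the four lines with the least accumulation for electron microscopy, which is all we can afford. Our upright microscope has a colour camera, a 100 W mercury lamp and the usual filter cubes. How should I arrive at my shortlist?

Develop the granules with ultraviolet light before you score anything. Straw-coloured inclusions are easily lost against a bright background, so a healthy line could take one of your four places. About 10 seconds through the DAPI cube turns them permanently brown, probably by reducing silver compounds to metal. Since colour depends on light history, all lines must receive the same dose.

1. Warm up the mercury lamp. Choose one objective, such as a 40x/0.75, and leave the lamp attenuation and fluorescence field diaphragm unchanged throughout.
2. Photograph a spare silver-fed control before UV and after cumulative exposures of 5, 10, 20 and 40 seconds. Use the shortest time beyond which it stops darkening, since 10 seconds is only a starting point.
3. Set the camera on a developed control and lock the settings.
4. If you need pictures of fluorescent markers, take them before development with equal exposures, because UV can bleach them.
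5. Locate and focus each cluster in brightfield. Hunting by DAPI fluorescence would darken some more than others.
6. Select the DAPI cube, open the shutter for your chosen time, and close it.
7. Return to brightfield, photograph several focal planes and merge them by focus stacking.
8. Repeat for every cluster in every line, especially those that look empty, without overlapping the exposed fields.
9. Treat cells from larvae raised without silver identically. They should have no brown granules.

Now score the coded images as having many, few or almost no granules, and shortlist lines that remain depleted across several larvae. Avoid a fine ranking by darkness, which has not been shown to be proportional to silver content.

Before booking the electron microscope, give live cells from those lines a short fluorescent dextran pulse. This helps to separate poor uptake from poor delivery to lysosomes, either of which can leave a cell without granules.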